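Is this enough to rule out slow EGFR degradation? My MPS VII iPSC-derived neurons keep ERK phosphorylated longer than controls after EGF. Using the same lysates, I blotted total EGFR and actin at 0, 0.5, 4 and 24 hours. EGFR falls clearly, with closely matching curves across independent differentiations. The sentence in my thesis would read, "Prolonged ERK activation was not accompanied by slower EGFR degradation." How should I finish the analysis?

Your experiment fits that sentence, so finish with the standard analysis.

An EGFR chase becomes misleading when it stands in for receptor degradation generally, or is used to dismiss a therapy. Storage disease neurons can process EGFR well while retaining a receptor that enters by another route, so those broader claims require additional cargo. Your sentence concerns EGFR itself, and you measured it in the very neurons that show the signaling change. A second receptor would not alter the answer.

Check that your bands are within the linear detection range. For each differentiation, compute percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at time zero). Plot the individual curves, treating each differentiation as one replicate, and report the patient-control difference with a confidence interval at each time. Show baseline EGFR as well, since normalization conceals differences in starting abundance.

If the intervals exclude a meaningful delay over the period when ERK stays active, keep the sentence as written and move on to other explanations for the prolonged signal.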